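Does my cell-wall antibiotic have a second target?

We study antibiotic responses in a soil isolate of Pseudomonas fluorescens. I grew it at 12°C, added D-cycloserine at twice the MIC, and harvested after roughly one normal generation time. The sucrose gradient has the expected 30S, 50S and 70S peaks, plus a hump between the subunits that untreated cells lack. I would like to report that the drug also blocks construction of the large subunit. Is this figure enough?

Best answer: No, because a drug can add a hump there without acting on assembly. E. coli kept in vancomycin for about a doubling at 15°C can acquire a particle near 40S, just where real 50S precursors run. Lysis is the suspected cause, but it is unproven, and you would have to test whether your species and drug behave similarly.

Start with timing. Add [14C]-uridine together with the drug, and harvest at roughly 1%, 15% and 100% of a generation, with matched vehicle, translation-inhibitor and second cell-wall-inhibitor cultures. Record radioactivity as well as A260. An assembly block should trap new RNA early, whereas a hump confined to the last sample could be damage. If turbidity drops or RNA leaks into the medium, rely on the earlier harvests.

Next, look for assembly factors in the hump by mass spectrometry. Missing ribosomal proteins alone settle little, since degradation removes proteins too.

Finally, remove the drug and add a 1000-fold excess of unlabeled uridine, treating the vehicle culture identically. Productive precursors will pass their label into mature particles. Even then, claiming a direct target requires showing that translation remains intact.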